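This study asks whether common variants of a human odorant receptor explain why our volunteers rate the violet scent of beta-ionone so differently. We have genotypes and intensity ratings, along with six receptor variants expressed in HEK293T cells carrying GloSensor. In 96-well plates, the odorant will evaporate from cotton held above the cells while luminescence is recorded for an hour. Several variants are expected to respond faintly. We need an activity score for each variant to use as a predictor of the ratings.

The natural first move is to draw off most of the medium so that vapor reaches the faint responders sooner. We will avoid this, because shallow wells respond less: expect to lose about two thirds of the peak at 20 µL compared with 50 µL. Working variants could then be scored as inactive, distorting their relationship with the ratings.

Every well will therefore hold 50 µL of reporter-containing medium. We will check volumes before reading, since uneven aspiration could pass for a genetic effect.

At each time point, we will subtract the signal of unstimulated wells with the same variant and volume. The score will be the peak difference as a percentage of the reference variant's, averaged over at least three independent experiments. We will not use fold change, which dim baselines inflate. Ratings will then be regressed on the mean score of each volunteer's two alleles.

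Evidence for this volume is limited, and more may be better. We will check in 10 µL steps beforehand and apply any change to all variants.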